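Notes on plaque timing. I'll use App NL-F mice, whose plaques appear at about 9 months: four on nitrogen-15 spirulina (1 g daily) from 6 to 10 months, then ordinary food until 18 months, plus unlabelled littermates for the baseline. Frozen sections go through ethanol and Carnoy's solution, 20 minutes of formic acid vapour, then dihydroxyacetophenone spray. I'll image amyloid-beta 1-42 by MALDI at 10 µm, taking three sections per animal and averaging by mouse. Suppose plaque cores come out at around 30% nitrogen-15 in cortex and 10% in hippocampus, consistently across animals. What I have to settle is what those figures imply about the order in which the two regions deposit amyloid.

Let's put the clocks side by side. Soluble amyloid-beta turns over in hours, its amino acid supply follows the diet over days to weeks, and plaque cores persist for months. One gram of spirulina supplies very roughly half a mouse's daily protein, so 30% enrichment is plausible. By 9 months, new peptide should be well labelled, and after 10 months its label declines.

Could low enrichment mean very early deposition? We would need hippocampal cores to form before or early in labelling, around three months ahead of the expected onset. That is unlikely, so low enrichment points to deposition during the chase.

Could later growth dilute equally old cores differently? A 10 µm pixel does include some younger material, but turning 30% into 10% requires two-thirds of the hippocampal signal to be additional unlabelled peptide. With centred measurements of cores a few tens of micrometres across, that is a large demand, and it would itself mean that most of the amyloid arrived later.

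What about the chemistry? With 55 nitrogens, the peptide shifts by about 16.5 Da at 30% and 5.5 Da at 10%. Oxidation adds 16 Da and formylation 28 Da, but the identically treated littermates would reveal either, including any regional bias.

So we can conclude that the sampled cortical cores formed earlier on average, around the end of labelling or soon afterwards, and that hippocampal deposition came later, as the label washed out. The figures give the order, but converting them into months would require a washout curve.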